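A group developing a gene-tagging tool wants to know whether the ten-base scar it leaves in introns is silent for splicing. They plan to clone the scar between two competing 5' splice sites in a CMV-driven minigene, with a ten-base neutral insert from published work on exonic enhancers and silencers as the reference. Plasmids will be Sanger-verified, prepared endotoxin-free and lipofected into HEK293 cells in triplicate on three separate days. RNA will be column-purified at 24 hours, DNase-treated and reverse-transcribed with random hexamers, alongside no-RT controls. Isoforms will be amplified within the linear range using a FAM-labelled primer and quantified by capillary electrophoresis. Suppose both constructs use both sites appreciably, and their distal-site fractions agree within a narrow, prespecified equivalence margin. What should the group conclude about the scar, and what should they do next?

The first question is whether the assay could hide a real difference. A reporter stuck on one splice site would be insensitive, but here both sites are used appreciably. Equal insert lengths control for spacing and give matching product sizes, so amplification bias should be similar between constructs. DNase treatment and no-RT controls address plasmid carryover, and the equivalence margin makes agreement informative. I see little reason to doubt the measurement.

The reference is less secure. Neutrality in work on exonic enhancers and silencers belongs to the position and flanking sequence in which it was tested. Between competing donors, the insert is exonic when the proximal site is used and intronic when the distal site is used. Splicing factors can act differently on either side of a donor, and each insert creates new motifs at its junctions. The reference could therefore be active here, and agreement could mean that both inserts shift splicing similarly. An empty reporter would not settle this, because removing ten bases also changes the spacing.

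There is also a gap between this readout and the intended use. The reporter measures donor choice in one sequence context and one cell line. In a tagged gene, the scar might lie near a branch point, complete a cryptic site with its neighbours or activate a pseudoexon. Even reduced splicing at both reporter donors could leave their ratio unchanged.

I would conclude, with good confidence, that the scar and this reference have equivalent effects on donor choice in this minigene. That is encouraging, but calling the scar silent risks overstating it. Next, the group should compare it with several unrelated ten-base inserts in the same position, to see whether both sit at a shared baseline. They should then compare scarred and unedited alleles at representative endogenous introns, measuring correctly spliced and aberrant transcripts. I think a hidden effect in the reporter is fairly unlikely, but I am much less sure about behaviour across real introns.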